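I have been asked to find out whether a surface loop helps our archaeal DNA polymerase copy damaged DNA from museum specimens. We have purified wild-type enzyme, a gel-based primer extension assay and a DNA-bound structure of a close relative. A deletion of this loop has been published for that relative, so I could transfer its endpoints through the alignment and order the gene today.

First I should see what those endpoints touch. If the cut takes an ordered hinge residue that holds the primer, that loss alone could make the whole loop look essential. Normal copying of undamaged DNA wouldn't settle it, since easy substrates may tolerate a missing contact.

I'll mark the contacts on the structure and order three companions: an interior deletion sparing them all, the published deletion with only the suspect residue restored, and that residue changed to alanine in intact enzyme. If titrations show the first two active and the third impaired, I'll blame the hinge.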